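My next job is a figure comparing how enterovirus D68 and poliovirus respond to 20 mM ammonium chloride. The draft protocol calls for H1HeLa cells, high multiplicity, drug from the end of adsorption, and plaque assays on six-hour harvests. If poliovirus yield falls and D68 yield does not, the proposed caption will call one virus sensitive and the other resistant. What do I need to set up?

The two halves of that caption need different evidence. Continuous ammonium chloride does lower poliovirus yield, and that drop is enough for me to call it sensitive. For D68 in these cells, the same schedule delays growth by about an hour and leaves the final titer normal. Yet 20 mM first added at three hours sharply lowers D68 titer and reduces its RNA, so "resistant" would be wrong.

I need another D68 group, then. Its exponential rise runs from about two to four hours, which makes three hours the time to use. I shouldn't let that slip, since addition at four or five hours has no clear effect on viral RNA.

I will infect in parallel, start the drug at zero or three hours, and leave it on until a common six-hour harvest. Each schedule gets its own drug-free wells with matching medium changes.

A three-hour drop would show a drug-sensitive window without proving that D68 needs low pH. I will plot both D68 schedules beside poliovirus and put the addition times in the caption.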